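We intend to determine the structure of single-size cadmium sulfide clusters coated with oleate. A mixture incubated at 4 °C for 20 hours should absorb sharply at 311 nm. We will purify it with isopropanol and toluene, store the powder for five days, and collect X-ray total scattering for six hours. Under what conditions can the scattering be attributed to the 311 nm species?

Absorbance adds up over all the species present at the moment of measurement. For path length l, concentrations c and absorption coefficients ε,

A(λ) = l[ε₁(λ)c₁ + ε₂(λ)c₂ + ε₃(λ)c₃].

Here 1 is the 311 nm cluster, 2 is its 322 nm isomer, an alternative structure, and 3 represents ordinary quantum dots. In these clusters, this purification sometimes raises c₃, while temperature alone interconverts 1 and 2. Scattering also sums over species, so an early spectrum cannot identify its source.

Dilution multiplies every concentration equally, and therefore cancels from R = A(311)/A(322). It also cancels from D = A(long)/A(311), where "long" lies beyond both peaks. A changed R signals switching, and a rising D suggests dots.

Since labs obtain differing results, measure both ratios yourself before purification, after it, after storage and after scattering, reading each powder immediately on redispersal.

If D rises, try faster drying or use phenylacetic acid in the synthesis, a working alternative whose core isn't proven identical, and remeasure. If R drifts, try another temperature. Attribute the scattering when both ratios hold throughout.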